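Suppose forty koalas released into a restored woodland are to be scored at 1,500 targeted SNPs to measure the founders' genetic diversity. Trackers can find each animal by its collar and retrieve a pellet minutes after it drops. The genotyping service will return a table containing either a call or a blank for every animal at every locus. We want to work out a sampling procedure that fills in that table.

A locus is called when enough amplifiable koala DNA reaches the assay. Total DNA also counts bacteria and leaves, so the quantity to minimise is missingness, here m = uncalled loci / 1,500.

Koala DNA comes from gut cells deposited on the pellet's exterior. One might therefore freeze the pellet and pare off that layer later, yet this tends to put m above one half. Shavings carry underlying material too, whereas moving liquid should reach the whole coating and leave most debris and inhibitors behind. That mechanism is unproven, but fresh washes can approach tissue in completeness.

The procedure follows. Cells must be dislodged, so shake each pellet at collection in a wide tube of lysis buffer, as immersion alone does little. The interior is unwanted, so remove the pellet unbroken. All the liquid should enter extraction, so use the kit's starting volume, 800 µL of CD1 for PowerFecal Pro. DNA decays, so freeze the wash promptly at −20°C and extract within a month.

Finally, m counts only blanks. Detecting wrong calls requires comparing replicate pellets.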